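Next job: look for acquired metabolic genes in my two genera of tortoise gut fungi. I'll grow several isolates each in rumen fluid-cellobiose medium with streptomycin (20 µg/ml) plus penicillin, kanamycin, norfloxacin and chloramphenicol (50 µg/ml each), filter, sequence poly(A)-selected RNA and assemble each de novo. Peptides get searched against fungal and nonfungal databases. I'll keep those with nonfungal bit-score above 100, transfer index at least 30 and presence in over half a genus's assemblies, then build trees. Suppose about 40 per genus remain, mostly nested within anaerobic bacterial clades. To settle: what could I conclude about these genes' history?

Let's ask how a bacterial-looking sequence could reach our final list. It could be encoded by the fungus, or it could come from bacteria or archaea in the culture. Both would score well and nest among prokaryotes, so the transfer index and nesting alone can't separate them.

What would a contaminant have to get through, though? We have five antibiotics attacking cell walls, translation and DNA replication. Methanogens resist several, but chloramphenicol inhibits many of them. Sterilized rumen fluid should supply little intact RNA, and poly(A) selection strongly depletes whatever prokaryotic message remains. Then the same gene has to assemble in most isolates of a genus. A stray transcript might manage that, but explaining most of our 40 would take a persistent, shared population, which should also give us bacterial ribosomal proteins and elongation factors, often nearly identical to known sequences. We can check that in the data we already have, but it's an unlikely explanation.

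Could we instead be seeing ancient genes lost from other fungi, or transfers going the other way? For a poorly resolved tree, we could. But where our sequences sit with good support inside a particular bacterial group, vertical inheritance needs many independent losses, and export from fungi would give the opposite nesting. Acquisition is simpler, and it fits fungi that have long lived among dense anaerobic bacteria.

So we can conclude that most of these genes were probably acquired horizontally from anaerobic bacteria, plausibly gut residents, with the trees identifying donor lineages rather than exact species. Where the isolates' copies form one clade, acquisition probably preceded their divergence. To say whether it also preceded the genera or their association with tortoises, we need homologs from other gut fungi in the trees. Forty counts only the expressed, widely shared transfers we could detect, and fungal flanking DNA would confirm any individual gene we want to pursue.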